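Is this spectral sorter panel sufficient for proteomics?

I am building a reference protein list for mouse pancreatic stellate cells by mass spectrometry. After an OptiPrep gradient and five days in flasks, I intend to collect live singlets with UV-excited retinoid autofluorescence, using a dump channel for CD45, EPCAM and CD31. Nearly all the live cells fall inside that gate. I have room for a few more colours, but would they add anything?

Best answer: Yes, and SCA1 is the one that matters most. Your dump channel removes leukocytes, epithelium and endothelium, but leaves mesothelial cells. These come off the pancreatic surface, travel with stellate cells in gradients, and apparently often fall within the retinoid gate. Your tube could be around a third mesothelial, and after lysis their proteins would all enter your reference list. Checking droplets or FABP4 would not warn you.

That proportion is not well established, so find yours first. Label a day-five aliquot for GPM6A and SCA1, and report the mesothelial and fibroblast percentages, respectively, out of all nucleated cells.

If the GPM6A population is appreciable, keep your exclusions, add F4/80 to them, and require both retinoid and SCA1. The CD31 and CD45 exclusions remain useful because some cells in those lineages also display SCA1. Neither LY6C nor DPP4 is a substitute, as each captures only some fibroblasts.

Before booking the spectrometer, run qPCR on the input and the sorted material. Msln and Upk1b should plunge while Dpt holds. A sensible, though unvalidated, goal is at least 90% SCA1-positive fibroblasts with GPM6A below 5%.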